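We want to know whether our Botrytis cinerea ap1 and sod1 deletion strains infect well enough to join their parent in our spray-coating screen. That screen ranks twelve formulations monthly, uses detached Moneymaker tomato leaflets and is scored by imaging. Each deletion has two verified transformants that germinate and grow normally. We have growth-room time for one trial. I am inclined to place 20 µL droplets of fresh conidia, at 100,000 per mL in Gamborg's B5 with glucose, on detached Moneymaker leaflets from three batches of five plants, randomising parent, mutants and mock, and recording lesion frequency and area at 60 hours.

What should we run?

The trial you describe fits the question, because it uses the same host, tissue and kind of readout as the screen these strains would join. A usable mutant has to germinate, penetrate and produce a spreading lesion large enough for a coating to reduce measurably. You have checked germination, and lesion frequency and area cover the rest.

Both genes concern the handling of reactive oxygen, so normal growth in culture does not guarantee normal infection. I would think smaller lesions more likely for sod1 than for ap1, though with only moderate confidence. Glucose and a dose of 2,000 conidia per droplet could conceal a mild penetration defect. That would matter if you were asking what the genes contribute to virulence, but here you want dependable infection, and a supportive inoculum serves that purpose.

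A single reading at 60 hours could also confuse slow infection with failure. By then, however, the parent should have expanding lesions that have not yet covered the leaflet, and a mutant that needs much longer would fit poorly into a shared screen anyway. Two transformants per deletion guard against an incidental mutation, three plant batches show whether performance survives variation in the host, and the mock reveals damage from the medium or detachment. The parent will expose a general failure, such as droplets drying out. Adding coatings now would spread the leaflets thinly without helping to establish baseline infection.

Run it as planned. Admit a deletion if both transformants give frequent, spreading, readily imaged lesions in all three batches, even if these are somewhat smaller than the parent's, and leave it out if infection is sporadic or stays confined to the droplet.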